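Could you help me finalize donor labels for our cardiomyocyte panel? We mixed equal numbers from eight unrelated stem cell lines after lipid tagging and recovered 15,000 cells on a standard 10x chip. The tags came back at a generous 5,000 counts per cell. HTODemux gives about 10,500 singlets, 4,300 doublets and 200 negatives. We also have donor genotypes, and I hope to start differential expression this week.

Many of those 4,300 may be usable cells. Loading predicts 12% doublets at 0.8% per 1,000 recovered, and with eight equal donors, seven eighths of those carry different tags. That makes 10.5%, against your 29%. Very deep tag data can worsen both HTODemux and GMM-Demux by inflating false doublets.

1. Relabel with deMULTIplex2 or CellBouncer's demux_tags, the safer choices beyond about 100 counts per cell. Additional reads are mainly for sparse or noisy libraries.

2. Build a consensus from several genotype demultiplexers and score each tag caller's precision and recall. Look especially for disputed doublets with just one genotype.

3. Confirm that depth is responsible, since the effect is not widely tested. Draw several read fractions between 0.1% and 50%, three times apiece, and compare both callers with their full-depth results on matching barcodes. HTODemux should fall toward 10.5% at intermediate depths.

4. Question any new result far below 10.5% or with many unassigned cells. With lipid tags, hashSolo and reduced-threshold hashedDrops can pass half or more of real doublets, while unmodified hashedDrops can withhold labels from good cells.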